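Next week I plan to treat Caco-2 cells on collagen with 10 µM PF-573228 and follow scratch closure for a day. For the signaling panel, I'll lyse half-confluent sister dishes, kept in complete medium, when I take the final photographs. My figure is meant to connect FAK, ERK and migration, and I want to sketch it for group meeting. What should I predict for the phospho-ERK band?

My lysates will come from subconfluent Caco-2 cells on collagen in serum, and that is where this dose pushes phospho-ERK up. I should sketch a stronger band, roughly double vehicle after a day, alongside lower FAK-pY397 and slower closure. Had I drawn a fading band, I might have thrown out a working inhibitor when the blot disagreed.

Results differ between labs, with phospho-ERK falling or staying level in some other systems, so I need my own measurement. My sister dishes also can't speak for a scratched, confluent sheet. I'll add wounded monolayers for lysis, with the same dose and serum as the ones I photograph.

I'll harvest at about one hour and at the final photograph, each time with its own DMSO control, and blot pY397, total FAK, phospho-ERK and total ERK. The pY397 ratio will tell me whether FAK is inhibited. If ERK goes up, I'll run a dose series and a FAK knockdown before crediting FAK for it. Today I'll add the extra wells to the plate map.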